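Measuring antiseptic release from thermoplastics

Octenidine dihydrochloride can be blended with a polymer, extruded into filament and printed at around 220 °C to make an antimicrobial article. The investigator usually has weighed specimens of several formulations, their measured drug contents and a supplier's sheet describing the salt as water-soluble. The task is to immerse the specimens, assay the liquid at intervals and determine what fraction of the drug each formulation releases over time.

The processing temperature is the detail that matters most. Such heat can make octenidine poorly soluble in water without abolishing its activity, so the supplier's description may no longer apply. In water, very different formulations can all appear to release almost nothing.

Sink conditions, meaning ample capacity to dissolve the whole dose, must therefore be established with heated drug. Hold a portion at 220 °C for five minutes, reproducing any extrusion step as well. Determine its solubility S at 37 °C in a mixture of 20 g Tween 20 and 980 g water. For a specimen with drug content M, use 20 mL of this medium or 3M/S, whichever is larger.

Shake at 37 °C and 100 rpm, sampling over a week and correcting for drug withdrawn. Read at 280 nm using matched standards and drug-free specimens, then extract the remaining drug. Include water and a culture medium alongside, since surfactant probably exaggerates delivery to tissue.

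The supporting evidence is narrow, and the proposed cause, loss of HCl, is unconfirmed. Comparing solubility before and after heating shows whether a particular process is affected.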